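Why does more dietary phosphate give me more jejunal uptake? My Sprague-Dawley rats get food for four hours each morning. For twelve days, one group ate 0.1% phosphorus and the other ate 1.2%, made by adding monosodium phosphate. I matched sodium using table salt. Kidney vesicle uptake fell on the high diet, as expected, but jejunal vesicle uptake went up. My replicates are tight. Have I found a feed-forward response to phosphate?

Adding monosodium phosphate and matching sodium is the standard design, but it leaves acidity uncontrolled. Your high diet carries nearly 300 mmol of extra acid per kilogram, and table salt supplies none. With pH-matched food, your rise may disappear or reverse. The kidney result cannot settle this.

Repeat with three diets: low phosphate, your current high diet, and a neutral high diet. For the last, start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, aiming for pH 7.2. Test equivalent water slurries and adjust until the neutral and low diets match. Control potassium as well as sodium, and check blood bicarbonate and urine pH for residual acid differences.

Keep your feeding window, sample everyone equally long after the meal, and record intake. If both high diets raise uptake, you have support for phosphate. If only the original does, suspect the formulation.

The acidity explanation is unproven and labs disagree, which is why you should test it yourself. Meanwhile, report that a NaH2PO4-supplemented diet increased jejunal vesicle uptake under restricted feeding.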